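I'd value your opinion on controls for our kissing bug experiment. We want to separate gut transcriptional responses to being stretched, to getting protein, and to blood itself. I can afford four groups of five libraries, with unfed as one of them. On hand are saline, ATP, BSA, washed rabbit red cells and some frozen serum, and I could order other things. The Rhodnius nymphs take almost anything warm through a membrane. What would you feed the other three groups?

I'd feed a nested series, with 1 mM ATP in all three meals so that the feeding stimulant is constant:

- Buffered saline, compared with unfed, shows stretch, along with salt loading and diuresis.
- BSA in that saline, compared with saline alone, shows protein. Use about 150 mg/ml to approach whole blood's total protein, and match pH and osmolality.
- Washed red cells in your serum at about 40% haematocrit, compared with BSA, show what else blood contributes. Check that the serum wasn't heat-inactivated, since heating disables components such as complement. That can change gene expression in Aedes albopictus, though it's uncertain in Rhodnius. If the serum was heated, has an unknown history or isn't rabbit, order fresh defibrinated rabbit blood instead.

Saline is excreted quickly, so the stretch won't stay matched. I'd sample at about six hours, accepting that you'll miss later digestive responses. Weigh nymphs before and after feeding to match intake, and use the same instar, starvation period and gut region throughout.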